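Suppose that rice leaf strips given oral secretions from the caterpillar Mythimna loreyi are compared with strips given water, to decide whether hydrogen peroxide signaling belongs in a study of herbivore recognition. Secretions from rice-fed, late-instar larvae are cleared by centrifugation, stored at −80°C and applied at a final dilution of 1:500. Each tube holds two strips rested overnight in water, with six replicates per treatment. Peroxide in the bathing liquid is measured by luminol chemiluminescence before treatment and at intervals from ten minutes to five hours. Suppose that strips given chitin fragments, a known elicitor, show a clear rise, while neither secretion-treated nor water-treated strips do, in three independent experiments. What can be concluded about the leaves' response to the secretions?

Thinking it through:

The rise with chitin shows that your strips can make peroxide and that the assay detects it, so unresponsive tissue or failed reagents are unlikely. Timing is not much of a worry either, since elicitor bursts generally last tens of minutes and your sampling spans ten minutes to five hours. Six replicates in each of three experiments also make it unlikely that chance concealed a large rise.

However, the chitin tubes contain no secretion, and luminol reports only the peroxide that survives in the bath. Caterpillar secretions carry material from the insect, its microbes and its meal, which can include catalase, peroxidases and antioxidants. Centrifugation leaves soluble enzymes behind in the liquid you apply, and freezing generally preserves them. The treatment could therefore be erasing its own signal.

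Would that matter at 1:500? A small antioxidant starting at one millimolar would fall to two micromolar and be used up as it reacted, although it might blunt a weak signal. Catalase keeps working. Its rate constant is around ten million per molar per second, so an illustrative 100 nanomolar stock, diluted to 0.2 nanomolar, would remove about 0.2 percent of the peroxide each second. That gives a half-life near six minutes, short enough to suppress accumulation substantially. I do not know the activity in your secretions, but dilution alone does not rule this out.

You can conclude only that no peroxide rise was detectable in the bath, which leaves open whether the leaves responded. I am confident of that limit, though unsure whether masking actually occurred. Before dropping peroxide from the study, add a known amount, comparable to the chitin response, to diluted secretion and to water without strips, and follow its recovery over the same period. Also test chitin with and without secretion. Lost signal would show that your negative result is unreliable, while full recovery in both would support little or no extracellular burst at this dose.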